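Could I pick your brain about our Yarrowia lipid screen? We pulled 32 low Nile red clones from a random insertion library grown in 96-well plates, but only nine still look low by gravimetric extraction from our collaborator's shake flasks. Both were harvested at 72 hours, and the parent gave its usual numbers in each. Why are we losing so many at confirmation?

My best bet is that many of the 23 are slow to accumulate lipid in wells. Yarrowia stores most of its lipid after nitrogen runs out, and poor aeration delays that point. A slightly slow mutant can therefore look lean at 72 hours in a plate, yet have caught up in a flask. A normal parent doesn't exclude this. Check the original ODs: if the 23 were low, growth is probably responsible, particularly if you ranked on raw fluorescence.

Next comes ordinary screening noise. The bottom of a large library includes clones that simply had a bad well, so look for clustering by edge, plate or reading order, and retest before calling hits. The third possibility is staining, because changes in the wall, dye efflux or filamentation can lower fluorescence without changing lipid. Gravimetry also includes membrane lipids and other extractables, so it can understate a modest drop in storage lipid.

To separate these, regrow all 32 in triplicate in randomised wells, with the parent on every plate, and read fluorescence per OD at 48, 72, 96 and 120 hours. Clones that now look normal were noise, and those that catch up were delayed. For any of the 23 that stay low, run Nile red and extraction on the same flask culture. If both are normal, the phenotype depends on the vessel. If only Nile red is low, TLC for triacylglycerol will distinguish poor staining from a real storage defect.

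For the next screen, use about 0.5 ml in square deep-well plates with breathable seals and fast shaking, inoculated from matched precultures. Wash and dilute the cells to a common OD, keep staining time fixed, and send only clones that are low at two time points.

Meanwhile, nine from 32 is a respectable yield. Check that they are low as a percentage of dry weight as well as per litre, then start mapping them.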